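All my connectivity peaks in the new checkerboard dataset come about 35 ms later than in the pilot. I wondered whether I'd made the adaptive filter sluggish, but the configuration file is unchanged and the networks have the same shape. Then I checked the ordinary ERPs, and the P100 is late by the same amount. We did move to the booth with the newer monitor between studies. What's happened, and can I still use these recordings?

The newer monitor is very probably displaying the checkerboard about 35 ms later relative to the trigger, and your recordings should be usable. That is roughly two frames at 60 Hz, plausible for image processing or buffering. The adaptive filter cannot have delayed the ordinary P100.

1. Measure the lag before changing any settings. Put a photodiode where the checkerboard appears and record it alongside the triggers for 100 or more trials, using the same script. Do the same in the old booth if possible, since that display had its own delay.

2. If the lag is steady to within a few milliseconds, shift each dataset's event markers by its measured delay, then re-epoch and rerun. Correct any reaction times too.

3. If it varies by a frame or more, correct the mean and report the jitter. Peaks will be somewhat smeared, so be cautious when comparing amplitudes or high-frequency connectivity between studies.

4. If lag doesn't explain the whole difference, compare luminance, contrast, check size and acquisition filters, which also affect P100 latency.

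Avoid using the P100 itself as the correction if latency is an outcome, because that would erase real differences. Even without a measurement, comparisons within the new dataset are unaffected by a constant delay. For future studies, turn off the monitor's image processing and record a photodiode channel routinely.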